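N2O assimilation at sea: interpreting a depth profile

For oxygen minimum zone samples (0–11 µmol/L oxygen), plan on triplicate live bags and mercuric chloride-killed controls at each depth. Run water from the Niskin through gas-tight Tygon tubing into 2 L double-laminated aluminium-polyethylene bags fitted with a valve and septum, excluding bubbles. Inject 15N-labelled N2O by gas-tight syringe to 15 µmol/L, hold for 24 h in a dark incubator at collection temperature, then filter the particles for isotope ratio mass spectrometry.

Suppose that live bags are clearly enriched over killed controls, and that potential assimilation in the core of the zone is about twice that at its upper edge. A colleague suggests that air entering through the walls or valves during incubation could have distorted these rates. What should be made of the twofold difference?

Oxygen can inhibit N2O metabolism, so the question is whether enough could enter to create the pattern. Aluminium laminate is an excellent gas barrier, the valve and septum present very little area, and the bags are filled without bubbles and held for only a day. Raising 2 L by 1 µmol/L would take all the oxygen in about 0.2 mL of air. Entry through a sound bag should be roughly a fraction of that, small beside the 0–11 µmol/L range sampled. A faulty valve would tend to produce one odd replicate, rather than a consistent difference between depths.

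Both depths also share the same bags and handling. Any trace of oxygen would matter most in the nearly anoxic core samples, where suppression of an oxygen-sensitive process would narrow the difference.

Air entry is therefore not a convincing explanation. The twofold difference can be taken as measured: at the same added N2O concentration, the core water has about twice the potential for biological assimilation of the water at the upper edge.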